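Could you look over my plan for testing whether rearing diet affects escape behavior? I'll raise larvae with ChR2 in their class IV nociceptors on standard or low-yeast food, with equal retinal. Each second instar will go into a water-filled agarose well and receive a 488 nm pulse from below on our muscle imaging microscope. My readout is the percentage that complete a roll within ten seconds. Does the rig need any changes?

The important detail is that each larva contributes a yes or a no. On a rig like yours, the muscles facing the objective are contracting in about four of every five rolls and relaxing in the rest. Someone timing relaxation would have to check how many usable views they were getting. You count a completed roll whichever phase faces the lens, so that imbalance has no bearing on your result.

Match the groups by developmental stage, since diet can alter growth. Hold light intensity, pulse length, temperature and well size constant, and alternate diets during each session. Define a roll beforehand as a full turn about the long axis, and have the movies scored without the diet labels.

For each diet, divide the number that roll within ten seconds by the total tested, and give a confidence interval. Only a small fraction of larvae roll in this preparation, so raise generous numbers in several independent vials.

Go ahead with your usual stimulation through the objective, and count every larva that rolls.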